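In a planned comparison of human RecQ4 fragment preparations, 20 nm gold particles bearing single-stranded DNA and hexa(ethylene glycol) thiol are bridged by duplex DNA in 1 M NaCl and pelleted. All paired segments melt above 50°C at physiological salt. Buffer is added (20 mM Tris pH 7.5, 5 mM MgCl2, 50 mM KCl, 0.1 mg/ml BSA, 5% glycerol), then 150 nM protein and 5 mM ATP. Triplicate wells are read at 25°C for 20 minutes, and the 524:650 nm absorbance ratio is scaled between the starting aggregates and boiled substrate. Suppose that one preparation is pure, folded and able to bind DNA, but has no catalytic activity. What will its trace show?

Let's ask what could separate the particles without catalysis, since the ratio rises whenever the aggregates disperse, whatever the cause.

First, we move them from 1 M NaCl into much weaker salt, and 5 mM ATP binds most of the 5 mM magnesium. Both changes weaken duplexes and increase repulsion between particles. But we still have 50 mM KCl, Tris and roughly a few tenths of a millimolar free magnesium. We would need the melting temperatures to fall by more than 25°C from their values at physiological salt, whereas we would expect roughly five to ten degrees. Each particle is also held by several bridges, so an occasional opening won't release it.

Next, could binding alone do it? A protein that prefers single strands can trap frayed ends, but here it would have to open several stable bridges at once, far below their melting temperature. That is unlikely at 150 nM, and bound protein may just as well hold the network together. The ethylene glycol coat limits adsorption of either RecQ4 or BSA to the gold, and in any case adsorption would not cut the DNA links.

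So we expect an essentially flat trace near zero on our scale for the whole 20 minutes, perhaps with a small mixing offset or some drift from settling. It should resemble wells lacking protein or ATP, with no sustained climb towards the boiled value. The assay should correctly score this preparation as inactive despite its ability to bind DNA.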